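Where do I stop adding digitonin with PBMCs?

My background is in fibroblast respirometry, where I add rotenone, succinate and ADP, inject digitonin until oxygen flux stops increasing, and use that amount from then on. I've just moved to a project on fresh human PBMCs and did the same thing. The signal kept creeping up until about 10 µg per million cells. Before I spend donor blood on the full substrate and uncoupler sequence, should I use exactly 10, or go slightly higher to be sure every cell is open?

Go lower, probably to somewhere between 3 and 6. Your fibroblast habit does not carry over, because PBMCs give a biphasic titration whose summit is already an overdose. Use it and you will tend to get less respiration with FCCP (E) than you had with ADP (P). Healthy PBMCs on saturating complex I and II substrates should give about the same value for each, and you can use that to find the dose.

Get blood from a healthy donor and run it within 24 hours, at whatever delay your real samples will have. Older cells tolerate less digitonin. Put at least 5 million cells/mL in each 2 mL chamber, and try 2, 3, 4, 5 and 6 µg per million, one dose per run.

In every run, digitonin goes in with pyruvate and malate. Give it about 15 minutes, then add ADP, glutamate and succinate. That plateau is P. Titrate FCCP to its maximum for E. Finally, add rotenone and antimycin A and take what remains off both values.

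Read the results this way:

- When E is higher than P, you probably used too little. Unopened cells respond to FCCP but cannot take up ADP.
- When E is lower than P, you probably used too much.
- When both are down from smaller doses, you used too much regardless of their ratio.
- When both are high and E/P is closest to 1, you have your dose.

Before blaming detergent for a low E, exclude FCCP overshoot, and keep oligomycin absent or at 50 nM at most. Titrating without ADP gives a single, earlier peak that helps narrow the range, but you still need the full runs. Whether a cytochrome c test catches this overdose is unknown.

All this rests on one lab's observations, so check it with your own donors and each lot. Afterward, flag runs where E/P or P/E is below 0.8 and state any exclusions. Don't impose equality on fibroblasts or patients, whose phosphorylation may really be limiting. Try neighboring doses on surprising patient samples.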